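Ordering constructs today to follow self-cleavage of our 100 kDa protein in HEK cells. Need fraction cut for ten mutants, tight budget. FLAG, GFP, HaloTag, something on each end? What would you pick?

I'd pick a C-terminal 3xFLAG and an N-terminal HA, and quantify by anti-FLAG Western, calibrated once against a protein stain. Small tags add little to the synthesis cost and rarely disturb folding. One tag follows precursor and product, while the second lets you confirm the other fragment without recloning.

1. Check the predicted fragment sizes before ordering. Put FLAG on the end that gives a product well separated from the precursor, ideally 30 to 80 kDa. Any N-terminal tag must follow the signal peptide, if there is one, and an end needed for activity or targeting should stay untagged.

2. Order wild type and a catalytically dead or uncleavable control alongside the ten mutants, all in the same vector. The dead control distinguishes self-cleavage from cutting by cellular proteases.

3. Transfect 12-well plates with about 1 microgram of DNA and 3 micrograms of PEI per well. Harvest everything at 24 hours, directly into hot SDS sample buffer, since self-cleavage can continue in mild lysates despite inhibitors. Use gentler heating for a multipass membrane protein.

4. Run all twelve on one gradient gel and probe with anti-FLAG at about 1:1,000, preferably with a fluorescent secondary. Calculate product divided by product plus precursor across three independent transfections, checking linearity once with a dilution series. This ranks the mutants.

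5. For a true fraction cut, check whether precursor and product give equal signal per molecule, which sharing an epitope doesn't guarantee. FLAG-purify a larger, partly cut sample and run dilutions for Coomassie and, spiked into denatured untransfected lysate, for blotting. Each form's approximate response factor is blot signal times calculated mass divided by Coomassie signal. If the factors differ, divide each band by its own before calculating fractions.

6. Probe wild type and any interesting mutants for HA. If the two tags give very different fractions, one fragment is probably being degraded, secreted, transferred poorly or detected with a different efficiency.

HaloTag is better if you need rates or can't purify enough to calibrate, because a fluorescent ligand label or pulse-chase can be read directly in the gel, but it adds 33 kDa and the ligand costs money. GFP is worth its bulk mainly if you also need localization.

Steady-state measurements can hide moderately slow mutants when wild type is almost fully cut. A cycloheximide chase at 50 micrograms per mL over four hours is a cheap follow-up wherever precursor is detectable.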